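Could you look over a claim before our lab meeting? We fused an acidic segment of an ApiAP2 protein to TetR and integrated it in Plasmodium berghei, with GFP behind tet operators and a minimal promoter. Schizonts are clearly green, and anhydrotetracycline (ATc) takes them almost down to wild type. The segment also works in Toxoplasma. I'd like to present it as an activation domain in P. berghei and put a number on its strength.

Hold that claim for now. In P. berghei, TetR alone can drive such a reporter, and ATc releases the entire fusion, so an inert segment could give your result. Activity in Toxoplasma doesn't settle it.

Build a TetR-only line with the same locus, promoters and reporter, confirming single copies and comparable TetR protein in both lines. From mean fluorescence of untreated schizonts, calculate (fusion − wild type) / (TetR-only − wild type). Claim activity only if the fusion significantly exceeds TetR-only across independent experiments. Meanwhile, present ATc-repressible expression, with the segment's contribution undetermined.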